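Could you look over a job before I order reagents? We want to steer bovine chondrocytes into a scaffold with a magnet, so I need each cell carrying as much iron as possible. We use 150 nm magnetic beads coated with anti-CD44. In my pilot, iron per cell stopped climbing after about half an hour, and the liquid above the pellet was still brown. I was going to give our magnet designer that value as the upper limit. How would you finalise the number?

Hold off on sending it, because your cells may be carrying only about half of what they can. The brown liquid does not establish that useful beads are left. If only a small share have enough well-oriented antibody, binding stalls once that share is spent. My plan therefore centres on replacing the beads until iron per cell stops increasing.

**Preparation.** Allow 70,000–200,000 beads per cell per round, converting to mass with your product's count per microgram. Put a million chondrocytes in 100 µL of cold PBS with BSA in each tube, with enough tubes to stop after each of rounds one to five.

**Loading.** Add beads and hold at 4°C for 30 minutes, with a gentle mix every 10 minutes. Pellet for 10 minutes at 300 × g and throw away the liquid, however rich it looks. Resuspend, add unused beads from stock, and go again.

**Measurement.** Give finished samples two centrifugal washes, count the cells, and assay iron against bead standards that contain cells.

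**Controls.** Carry cells lacking the antigen through every round, so that accumulating background is not mistaken for specific binding. Give another tube the whole cumulative dose at once for the same total time. Support for replacement over one large dose is thin, and this will tell you which works better for chondrocytes.

**Decision.** Plot background-corrected loading against round number and take the level where it flattens as capacity. Budget for three rounds in routine preparations, then adjust to your curve. If it is still climbing at five, you have a lower bound. If new beads never improve on the pilot, keep the pilot value.

For a rough ceiling, calculate 0.91 × 4R²/r², with R the cell radius and r the bead radius. Its inputs are too uncertain to confirm saturation, so give your designer the measured figure.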